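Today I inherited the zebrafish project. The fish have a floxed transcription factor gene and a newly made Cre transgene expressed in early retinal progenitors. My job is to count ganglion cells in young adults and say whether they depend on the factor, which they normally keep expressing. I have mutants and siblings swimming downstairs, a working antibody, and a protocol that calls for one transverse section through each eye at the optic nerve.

That single section only answers the question if Cre worked in the tissue it passes through, and nobody has checked. In mice, Rx-cre can be complete in nasal retina and mosaic elsewhere, so a dorsoventral slice includes cells that still have the gene. Even that pattern comes from just one colony, and I cannot transfer it to a fish driver. The risk does transfer, though. With a third of cells unrecombined, I would see only about two thirds of a cell-autonomous loss.

So I need a deletion map before I pick a plane. I'll mark the eyes in place, label them left or right, and stain flatmounts for the factor. If one sector is fully deleted, I'll cut through it, nasotemporally if it is nasal. Its counts will be my headline result, compared with the same sector and eccentricity in siblings, with other sectors reported apart. If deletion is even, the old protocol stands.

Either way, I'll co-label the remaining ganglion cells, since any that still make the factor cannot show it is dispensable.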